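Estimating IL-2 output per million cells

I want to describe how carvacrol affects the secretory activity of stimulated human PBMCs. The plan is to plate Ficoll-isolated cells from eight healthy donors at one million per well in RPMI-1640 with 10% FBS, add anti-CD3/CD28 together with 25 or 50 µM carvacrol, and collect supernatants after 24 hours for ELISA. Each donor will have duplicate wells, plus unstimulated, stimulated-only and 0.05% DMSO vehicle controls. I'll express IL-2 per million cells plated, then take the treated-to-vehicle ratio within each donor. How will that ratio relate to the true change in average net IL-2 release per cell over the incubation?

Treated and vehicle wells start with equal cell numbers and volumes, so their IL-2 concentration ratio equals the ratio of net release per plated cell. This represents release per living cell provided cell numbers remain comparable. Division contributes little, because stimulated resting T cells generally need more than 24 hours to divide.

Cell death could mimic suppression, but a false 20% reduction would require losing roughly a fifth of the producing cells early, or more of them later. Carvacrol at 50 µM is about 7.5 µg/mL, with some bound to serum protein, whereas substantial killing generally requires hundreds of micromolar. Such losses are unlikely, and 0.05% DMSO is both well tolerated and controlled for.

Saturation could compress the ratio, since supernatants may contain roughly nanograms of IL-2 per millilitre while many ELISAs plateau around one or below. Routine dilution into the standard range resolves this. Activated cells also consume IL-2, but net release already includes that uptake.

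The within-donor ratio should therefore closely track the true proportional change in average net IL-2 release per cell. A ratio of 0.8 would mean about 20% less net release over 24 hours, averaged across all the PBMCs.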